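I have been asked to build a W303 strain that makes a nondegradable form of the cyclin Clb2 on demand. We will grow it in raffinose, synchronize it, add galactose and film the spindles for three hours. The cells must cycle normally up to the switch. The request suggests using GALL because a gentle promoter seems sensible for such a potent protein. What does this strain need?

What I need most is silence in raffinose, because this cyclin escapes its normal destruction and could disturb the cells before I start filming. Induced strength does not tell me that. GALL gives roughly a fiftieth of the induced output of full-length GAL1, yet it is the leakier of the two in raffinose. The suggested design would give me more early cyclin.

I could easily reassure myself with the wrong test. Both promoters look tight in glucose, and a reporter with a degron hides the leak even in raffinose. If someone proposes a third promoter, I will want to see it drive a stable fluorescent protein, in single copy, in our own pre-induction medium.

The length of the movie also favors GAL1. It starts later but stays steadier, whereas GALL fluctuates and falls off after about ninety minutes. Should full induction prove too harsh, I will first try a shorter galactose pulse.

I will integrate one verified copy of the GAL1 construct, keep the strain on glucose, and use raffinose only for the preculture before each movie.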